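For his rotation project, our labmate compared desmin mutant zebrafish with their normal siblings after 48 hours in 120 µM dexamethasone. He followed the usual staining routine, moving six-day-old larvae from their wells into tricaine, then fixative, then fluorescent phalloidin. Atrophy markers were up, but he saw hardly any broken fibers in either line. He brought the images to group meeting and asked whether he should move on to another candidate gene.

It is too soon to drop this gene. Resting larvae may put so little force on their muscles that weak and sound fibers look alike. He should repeat the dosing, then let the fish swim unanesthetized at 39 °C for sixty minutes immediately before tricaine and fixative. Vehicle and unheated controls belong in both lines. This recipe is only a starting point, so he should adjust the duration until dosed normal siblings show slight detachment and undosed ones barely any. Provided both lines swim equally, blinded counts can then reveal whether mutants tear more readily under heat.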